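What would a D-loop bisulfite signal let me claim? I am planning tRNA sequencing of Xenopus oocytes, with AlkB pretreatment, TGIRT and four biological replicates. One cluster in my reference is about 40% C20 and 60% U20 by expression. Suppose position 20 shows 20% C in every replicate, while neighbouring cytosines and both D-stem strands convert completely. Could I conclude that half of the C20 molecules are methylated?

Best answer: Most people would ask about incomplete conversion, but full conversion all around the site makes that unlikely.

I would look at the fact that most of your pool never had the base you are asking about. A readout records how a molecule was copied, which need not be what it contained. When a pooled relative is regularly copied wrongly, its errors become evidence about the wrong molecule, and they reproduce beautifully.

With TGIRT, certain modified uridines at position 20, probably acp3U, often appear as C, and AlkB leaves them in place. This is a likely source of false m5C in zebrafish elongator tRNA-Met. For your frog cluster it is a suspicion, but misreading just a third of your U20 transcripts would explain the entire 20%. Dividing by 0.4 would then turn no methylation into 50%.

You could not yet claim m5C, or any modified cytosine, because the U20 members may be generating the retention. Make untreated and AlkB-only libraries from the same RNA. Identify the members by differences elsewhere in the read, and see whether U20 transcripts give C without bisulfite, even after AlkB. If you cannot separate them, look for that signature in clusters with only U20.

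Then require either retention in independently identified C20 reads or a pooled value clearly above 0.6 times your measured error rate. Failing both, leave the site out and say that it most likely reflects misincorporation at a modified uridine.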